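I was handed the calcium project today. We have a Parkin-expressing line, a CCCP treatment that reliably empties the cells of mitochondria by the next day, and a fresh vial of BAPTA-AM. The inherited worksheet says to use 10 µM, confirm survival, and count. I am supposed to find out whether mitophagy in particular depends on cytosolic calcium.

What would I actually know if the mitochondria stayed? Their removal uses the same machinery as other autophagic cargo, and 10 µM BAPTA-AM can suppress that machinery. I could get a beautiful block that says nothing particular about mitophagy. So I need to settle the dose before counting anything.

I'll centre the series on 5 µM, flanked by 2.5 and 10, plus vehicle. Each goes onto cells with and without CCCP, and each of those gets paired wells with and without bafilomycin A1 at 200 nM for about 2 h. Chelator loading must match the counting experiment. My flux value will be normalized LC3-II in the bafilomycin lane minus its partner. A single lane won't do, since induction and blocked turnover both raise LC3-II.

I'll carry forward a dose that tracks vehicle, then count cells with more than five mitochondria. The 5 µM suggestion rests on RPE1 cells alone, so I want repeats tight enough to expose a real drop. If no dose separates the two effects, I'll report that chelation cannot answer the question.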